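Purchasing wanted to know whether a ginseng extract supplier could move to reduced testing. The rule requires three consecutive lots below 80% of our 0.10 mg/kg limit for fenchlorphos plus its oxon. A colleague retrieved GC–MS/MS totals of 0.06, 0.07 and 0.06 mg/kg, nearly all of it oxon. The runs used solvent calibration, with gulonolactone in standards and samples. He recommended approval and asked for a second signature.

A quick approval could relax testing for a supplier whose three lots all exceed the limit. Fenchlorphos oxon dominates these totals, and in herbal matrix it can read roughly half its real concentration against solvent standards. So can paraoxon-methyl. The gulonolactone meant to equalize responses may itself suppress them when matrix is present, and agreement between lots cannot expose a shared bias.

Double just the oxon contribution as a provisional estimate. The totals become roughly 0.12–0.14 mg/kg, so hold the lots and defer approval. The mechanism is unproven and the factor may differ in this product, so these estimates cannot justify rejection either.

Next, compare post-cleanup spikes with equivalent solvent standards around the limit, in triplicate, with and without protectant. Calculate the matrix effect as (spiked response − unspiked response)/standard response − 1. Include pre-extraction spikes to check preparation losses. If suppression appears, try matrix-matched calibration or protectant-free injection, confirming 70–120% recovery and RSD within 20% with fresh spikes at the limit. Then remeasure the lots, rebuild the totals and apply the supplier rule.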